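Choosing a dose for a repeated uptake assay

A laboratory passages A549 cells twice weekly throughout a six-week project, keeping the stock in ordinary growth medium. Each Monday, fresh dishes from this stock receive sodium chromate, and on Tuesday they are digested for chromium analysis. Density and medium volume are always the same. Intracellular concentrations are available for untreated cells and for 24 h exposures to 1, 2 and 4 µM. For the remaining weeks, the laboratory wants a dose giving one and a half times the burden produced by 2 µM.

Scale the dose in proportion to the burden required. Over a few micromolar, one-day chromate uptake in these cells is roughly proportional to dose, so the starting estimate is 2 × 1.5 = 3 µM.

More care is needed when a one-day value is used to predict the burden of cells grown and passaged in chromate for weeks. Such A549 cultures can settle at about a third of their first-day level despite fresh dosing, so their burden must be measured directly. Here, however, the stock grows in ordinary medium. Every treated dish meets chromate once, for 24 h, and the existing measurements describe exactly that exposure.

Proceed with ordinary calibration. Subtract the untreated background from each intracellular concentration and plot the corrected values against dose. Multiply the corrected value at 2 µM by 1.5, then read the corresponding dose from the curve. If the plot is proportional, this will agree with the estimate of 3 µM. Use that dose next Monday at the usual density and volume, and let Tuesday's digest confirm it.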